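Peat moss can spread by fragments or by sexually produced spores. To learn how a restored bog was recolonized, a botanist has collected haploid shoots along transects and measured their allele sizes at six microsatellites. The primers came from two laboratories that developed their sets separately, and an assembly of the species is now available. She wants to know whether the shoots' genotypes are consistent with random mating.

At each marker, score two shoots as 0 if they match and 1 otherwise. Across shoot pairs, these distances give the standardized index of association:

r̄d = Σcov(j,k) / Σ√(var(j) × var(k)).

With L markers of equal variance v, summing over marker pairs makes the denominator vL(L−1)/2. Under random mating, unlinked pairs contribute approximately zero covariance.

Now suppose both laboratories happened to target the same repeat. Its two columns give identical distances, contributing covariance v however the moss reproduces. With m such pairs,

r̄d ≈ m / [L(L−1)/2].

One pair among six markers thus adds about 0.07, and incomplete association adds less. Permutation separates those columns, so the excess resembles clonality. Clone correction removes rows and leaves the duplication intact.

The remedy must therefore remove columns. Map the primers, group nested, overlapping or adjacent markers, and keep the best-scored member of each group. Redefine genotypes, check that their accumulation curve plateaus, and clone-correct. Run poppr's `ia` with 999 permutations before and after clone correction, prioritizing the latter. Exchanging retained markers for their partners should preserve the conclusion.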